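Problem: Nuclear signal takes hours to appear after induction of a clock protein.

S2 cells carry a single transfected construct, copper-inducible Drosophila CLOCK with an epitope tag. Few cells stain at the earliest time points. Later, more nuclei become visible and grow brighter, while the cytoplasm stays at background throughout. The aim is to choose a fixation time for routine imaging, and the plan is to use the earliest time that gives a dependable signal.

Response: That plan is sound. Slow nuclear accumulation deserves extra investigation when the proteins are PER and TIM and they linger in the cytoplasm. Their entry relies on importin α1, which seems scarce in certain S2 sublines, and comparing wells with and without the full-length importin shows whether its supply contributes to the wait.

The protein here is CLOCK, which remains nuclear even when importin α1 is knocked down. It is also never seen building up outside the nucleus. The strengthening signal is therefore most simply read as protein accumulating after induction, and there is no reason to add an importin plasmid.

Image the time course with constant exposure settings, using untransfected cells to define background and uninduced cells to reveal leaky expression. Outline nuclei with a DNA stain and measure the signal within them. Select the earliest time at which expressing cells stand clearly above background, check it in a fresh transfection, and keep it fixed for later experiments. Record that interval as the induction time for this construct.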